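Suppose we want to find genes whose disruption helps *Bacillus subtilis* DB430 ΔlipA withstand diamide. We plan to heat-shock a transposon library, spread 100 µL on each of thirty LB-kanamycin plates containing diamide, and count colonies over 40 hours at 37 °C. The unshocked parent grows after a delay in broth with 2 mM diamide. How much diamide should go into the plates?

Begin with what produces each observation. A broth culture turns cloudy if the population as a whole eventually recovers. A colony appears only if one heat-shocked cell, lying on agar with kanamycin, multiplies enough to be seen. The first observation therefore does not fix the dose for the second.

Here the difference is large. This library forms no colonies within 40 hours at 400 µM, a fifth of the broth dose, so 2 mM would leave all thirty plates empty. A broth culture probably uses up its diamide while diffusion resupplies it around cells on agar, though heat shock, kanamycin or the smaller inoculum could be responsible instead.

Next, consider what selection requires. Weak cells must be held back while some others grow. At 100 µM, poorly tolerant satellites emerge after about 16 hours, whereas 200 µM gives single colonies. The useful range is thus narrow.

It follows that the dose must be measured under the conditions of the screen itself, which takes in every candidate cause at once.

1. Pour fresh LB-kanamycin plates with 0, 100, 200 and 400 µM diamide.
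2. Heat-shock the real library and spread 100 µL at the density intended for the screen.
3. Incubate at 37 °C and read at 16, 24 and 40 hours.
4. Choose the dose giving sparse, discrete colonies, which should be about 200 µM. If overgrown and empty plates are neighbours in the series, test between them. If the diamide-free plate is empty, fix viability first.
5. Count dilutions on ordinary kanamycin plates. Cells screened equals resistant colony-forming units per mL × 0.1 mL × 30.

Most colonies will still do no better than the parent in broth. Pour the thirty plates at the dose from step 4, and retest every pick against the parent in LB with 2 mM diamide.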